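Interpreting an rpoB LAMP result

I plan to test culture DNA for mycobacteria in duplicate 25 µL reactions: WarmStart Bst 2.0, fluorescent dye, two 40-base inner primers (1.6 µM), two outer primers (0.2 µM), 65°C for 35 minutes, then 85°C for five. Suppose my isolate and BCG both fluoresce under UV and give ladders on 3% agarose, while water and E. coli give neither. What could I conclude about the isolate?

If this result were wrong despite good controls, something would have to make DNA in the isolate tubes without doing so in the negatives. One candidate is the primers amplifying one another. Long inner primers at 1.6 µM can do that, and neither the dye nor a ladder establishes which sequence was made. However, the water and E. coli tubes contain the same primers, and E. coli also supplies unrelated DNA. Self-amplification would have to strike both isolate replicates while sparing all four negative reactions. With a warm-start enzyme and only 35 minutes of incubation, that is unlikely.

The controls see less of what happened before the reactions were assembled. BCG DNA or old amplicon entering the isolate extract alone would give exactly your pattern. Clean negatives argue against contaminated reagents or widespread carryover, and nothing you describe suggests a selective event. It remains a small risk, best kept small by running gels well away from extraction and setup.

The other gap is that E. coli is a distant relative, so it says little about cross-reaction with Nocardia, Rhodococcus or Corynebacterium. A false positive would need a workable match across six primer-binding regions, which is a substantial barrier for a set designed to distinguish mycobacteria. I would pursue it only if the primers have never been compared with those genera or the culture looks like one of them.

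You could reasonably conclude that the culture contains the mycobacterial rpoB target and, if pure, is very likely a Mycobacterium. Matching the BCG result does not identify it as BCG or place it in the tuberculosis complex, and it says nothing about rifampicin resistance. If you need the species, sequence rpoB or hsp65.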